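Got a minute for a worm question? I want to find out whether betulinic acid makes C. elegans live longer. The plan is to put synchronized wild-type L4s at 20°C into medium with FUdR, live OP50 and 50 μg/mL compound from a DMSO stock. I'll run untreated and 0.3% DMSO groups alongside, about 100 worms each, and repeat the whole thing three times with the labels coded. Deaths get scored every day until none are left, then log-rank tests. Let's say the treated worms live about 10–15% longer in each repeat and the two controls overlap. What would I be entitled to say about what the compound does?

If your conclusion later proved wrong despite clean controls, I would look first at the food, because neither control exposes OP50 to betulinic acid. The bacteria might convert it into something active. They would need to make a meaningful amount of product from a poorly soluble, fairly stable triterpene, which seems unlikely for E. coli. Alternatively, it might suppress their growth or colonization of the gut. That could yield a 10–15% gain, but their outer membrane and efflux pumps make strong inhibition unlikely. Either route would change the explanation, while the treatment would still have extended life.

The other thing those controls can't reveal is dependence on FUdR, which can modify longevity responses. Since every group receives it, it cannot produce the gap alone, and it only limits how far you can generalize.

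Provided the treated group also has 0.3% DMSO and the log-rank tests support the difference, you can say that betulinic acid at a nominal 50 μg/mL reproducibly extends wild-type lifespan by about 10–15% at 20°C with live OP50 and FUdR. You haven't yet shown direct action on the worm or slower ageing. Repeating with killed bacteria and without FUdR would broaden the claim, but your result stands without that.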